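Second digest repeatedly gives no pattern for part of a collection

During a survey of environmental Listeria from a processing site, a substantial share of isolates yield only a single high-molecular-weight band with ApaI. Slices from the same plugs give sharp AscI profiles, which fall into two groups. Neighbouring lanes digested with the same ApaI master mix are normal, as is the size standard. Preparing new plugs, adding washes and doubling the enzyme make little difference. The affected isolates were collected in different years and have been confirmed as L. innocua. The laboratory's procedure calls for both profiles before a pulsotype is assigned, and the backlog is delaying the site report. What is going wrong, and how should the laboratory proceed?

These isolates most likely belong to L. innocua clones that cannot be typed with ApaI. Methylation at or overlapping the ApaI sites is a plausible but unproven cause. The single band is intact, uncut DNA. Sharp AscI profiles show that the plugs are sound, and normal neighbouring lanes clear the enzyme mix, so further washing or extra enzyme will not help. An absence of sites is implausible for an enzyme that normally cuts Listeria dozens of times.

The laboratory should stop repeating ApaI, keep every isolate and define these pulsotypes as the AscI pattern plus "ApaI non-typeable", distinct from "not tested". Do this under a documented deviation, then amend the procedure. Because failure follows the clone, requiring both profiles removes whole strains, possibly the site's main residents, and so understates persistence and can inflate diversity. Cluster the whole collection on AscI, and check that any combined analysis retains isolates without ApaI bands.

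The site report can go out now, with these types marked as resting on one enzyme. If a second profile is essential, try SmaI on a few affected isolates and controls, using shorter switch times for its smaller fragments, although it too can be blocked by methylation. Otherwise, sequence representatives from each group and year.

The cause need not delay the report. For a quick check, digest an affected slice and a known good slice in the same tube. If only the control cuts, a diffusible inhibitor is excluded. For direct evidence, nanopore or PacBio sequencing of native DNA from one isolate per AscI group can reveal any methylation and candidate restriction-modification genes.

Shared resistance to ApaI does not prove identity, so the two AscI groups remain separate types. Their recurrence across years suggests persistence or repeated reintroduction, and sequencing would test their relatedness more firmly.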